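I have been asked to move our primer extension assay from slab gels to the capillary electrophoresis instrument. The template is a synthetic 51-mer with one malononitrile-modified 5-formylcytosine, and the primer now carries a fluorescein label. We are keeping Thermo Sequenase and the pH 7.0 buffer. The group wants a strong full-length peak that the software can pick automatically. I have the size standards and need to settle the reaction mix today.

Each peak will come from primers that stopped growing at a particular length, so a polymerase pause will show in a capillary just as it does on a gel. My first thought was to add dATP, since this adduct is known for reading as T. That would feed the short peaks. The enzyme inserts both A and G there at pH 7.0, and it is after A that it struggles to continue.

I need G to win more often. I'll start with dGTP at 150 µM, dATP at just 37.5 µM, and dCTP and dTTP at 75 µM each. Each 10 µL will contain 4 pmol template, 3 pmol primer and 2 U enzyme. After two hours at 60 °C, I'll desalt, dilute and inject.

The evidence for this ratio is slim, so I'll compare stalled and full-length peak areas against an equal-dNTP reaction. If stalling stays strong, I'll cut dATP further, backing off if new peaks suggest that it is running short. The software settings should tolerate some remaining signal near the adduct.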